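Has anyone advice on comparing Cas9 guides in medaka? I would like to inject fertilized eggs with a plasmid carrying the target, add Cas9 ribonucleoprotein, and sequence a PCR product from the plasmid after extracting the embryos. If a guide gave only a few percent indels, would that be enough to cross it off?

Indels form mainly in nuclei, while PCR copies plasmid from anywhere in the sample. In zebrafish embryos, whole lysate shows too little plasmid editing, going by bench experience without a documented comparison. Treat medaka lysate as unvalidated, and keep that guide for now.

Start with 3 fmol of ribonucleoprotein and a known active guide, then split the batch. Lyse half whole. Homogenize the rest cold and pellet its nuclei twice through 1 M sucrose (5,000×g, 8 minutes, 4°C). Expect more editing in nuclei, and use nuclei for your screen unless both halves show clear, similar editing.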